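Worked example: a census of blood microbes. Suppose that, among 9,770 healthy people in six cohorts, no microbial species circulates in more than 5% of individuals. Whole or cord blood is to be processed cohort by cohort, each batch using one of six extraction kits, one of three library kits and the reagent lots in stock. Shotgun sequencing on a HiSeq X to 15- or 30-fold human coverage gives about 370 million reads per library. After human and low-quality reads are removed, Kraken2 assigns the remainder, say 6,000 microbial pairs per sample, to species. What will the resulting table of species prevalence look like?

Your 6,000 microbial pairs are only about 30 per million of the roughly 185 million pairs in a library, so it helps to ask how little DNA could supply them. If a microgram goes into library preparation, that fraction is roughly 30 picograms, or several thousand bacterial genomes. A healthy person with a transient bacteraemia might have a few organisms per millilitre, contributing femtograms to that input. Kits, water, tubes and skin at the needle site can plausibly contribute picograms. Contamination therefore competes with or overwhelms the real signal, and deeper sequencing samples both in the same proportion.

It also has the wrong distribution for a prevalence census. A contaminated reagent lot touches every sample processed with it. An average cohort is about 17% of your participants, so a contaminant detected in just a third of one cohort already exceeds 5%. One in a widely shared reagent could appear in most samples. A species making up only 1% of the microbial reads gives about 60 pairs, which is readily called.

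Residual human reads add a second source. If only one human pair in 100,000 escapes removal, that leaves nearly 2,000 pairs, some of which can match human sequence in microbial reference assemblies. Kraken2 also scatters some reads among relatives of the true source, lengthening the species list.

The table will therefore not show the supposed ceiling of 5%. Expect hundreds or thousands of species, many rare, but with a substantial group far above 5% and some in most samples. Likely leaders include water and skin organisms such as Sphingomonas, Bradyrhizobium, Ralstonia, Pseudomonas and Cutibacterium, often tracking kit, lot and cohort. To recover the real pattern, carry blanks through each batch, record lots, spread cohorts across batches where possible, remove batch-associated species, and confirm the survivors by alignment across their genomes.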